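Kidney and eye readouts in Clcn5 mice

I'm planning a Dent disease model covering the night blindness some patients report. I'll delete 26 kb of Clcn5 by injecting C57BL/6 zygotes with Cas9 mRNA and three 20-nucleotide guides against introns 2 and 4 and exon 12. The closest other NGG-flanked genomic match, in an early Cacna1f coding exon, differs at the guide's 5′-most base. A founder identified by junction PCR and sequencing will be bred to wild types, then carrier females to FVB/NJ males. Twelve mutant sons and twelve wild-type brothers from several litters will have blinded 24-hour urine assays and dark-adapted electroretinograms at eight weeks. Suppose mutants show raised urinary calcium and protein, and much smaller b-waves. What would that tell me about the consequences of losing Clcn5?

The dark-adapted b-wave mainly reports ON bipolar cells responding to rods, so anything that disrupts that synapse will shrink it. Cacna1f encodes the calcium channel that supports photoreceptor transmitter release, and its loss causes congenital stationary night blindness with just this signal. Your guide's only mismatch there is at the position farthest from the PAM, which Cas9 tolerates very well. It could cut that coding exon about as readily as its intended target, so a founder with the deletion could easily carry a Cacna1f frameshift too.

Breeding would normally separate such mutations, but Clcn5 and Cacna1f lie within roughly a megabase of each other on the X chromosome. Expect recombination in around one percent of meioses or fewer. If both edits arose on the same X, essentially all your mutant sons will inherit both and their wild-type brothers neither. Several litters won't help, and sequencing the deletion junction won't reveal it.

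FVB/NJ also brings the retinal degeneration allele Pde6b rd1, but that is recessive and all these sons will be heterozygous, so it cannot explain the difference.

I would attribute the urinary calcium and protein to Clcn5 loss, which fits its established proximal tubule role. The small b-waves would more likely reflect a linked Cacna1f mutation, and you could see them even if ClC-5 did nothing for vision. Night blindness in Dent disease is generally attributed to vitamin A deficiency from urinary loss of retinol-binding protein, which should reduce the a-wave as well. A relatively preserved a-wave with normal retinol would favour the synaptic defect.

Replace that guide before injecting. If the line already exists, sequence the Cacna1f site in mutant males, allowing for larger deletions, and repeat the recordings in an independent line with intact Cacna1f before claiming an eye phenotype.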